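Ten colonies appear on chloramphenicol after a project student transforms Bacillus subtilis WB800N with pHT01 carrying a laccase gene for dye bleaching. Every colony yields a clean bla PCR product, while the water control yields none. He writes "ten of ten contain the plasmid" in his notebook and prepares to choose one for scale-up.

**1. What should untransformed cells give in this PCR?**

They should give the same band. Although its usual genotype omits the fact, WB800N has a pBR322-derived plasmid integrated at ispA. This supplies bla, the ColE1 origin, much of tetA, and a cat gene split by neo. A water control cannot reveal that background.

**2. Would resistance plus a vector-insert junction band justify his note?**

No. The vector can recombine with those matching sequences, leaving either a working marker alone or the expression cassette too. Junction PCR detects the cassette wherever it sits. How often this happens is unmeasured, so he must examine his own clones.

**3. What would justify it?**

He needs to see free plasmid. He should restreak the colonies, incubate cells from each and from the parent in 1 mg/mL lysozyme at 37 °C for 30 minutes, and miniprep them. He then runs each preparation, cut and uncut, next to his original construct. A clone counts if it displays free plasmid and the entire fragment pattern while the parent displays neither. Moving to KO7, which has no leftover backbone, would avoid the ambiguity.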